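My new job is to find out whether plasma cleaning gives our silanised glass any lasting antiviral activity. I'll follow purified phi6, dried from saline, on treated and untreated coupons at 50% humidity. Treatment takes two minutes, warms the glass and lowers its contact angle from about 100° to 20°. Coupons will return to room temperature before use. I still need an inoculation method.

Heat damage to the phage isn't a concern, as the glass will have cooled. But the process I'm testing also changes how widely a sample is laid down. That can dilute a dose across a surface without anyone adding diluent, and the consequences then pass for direct action of the process.

A 2 µL drop would go from about 2.5 mm² to 12 mm². Thinly scattered virus loses detectable infectivity sooner on glass, so I could announce antiviral activity having merely spread the phage out.

I need equal infectious units per wetted area. First I'll try one dose and volume within identical marked circles, watching for shrinkage or overflow. If that fails, I'll measure the footprints and load each to 10⁴ units/mm², about 2.5 × 10⁴ units untreated and 1.2 × 10⁵ treated, reporting doses and drying times. Both surfaces will also get 10³ units/mm², and I'll judge the plasma only by comparisons at the same density.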